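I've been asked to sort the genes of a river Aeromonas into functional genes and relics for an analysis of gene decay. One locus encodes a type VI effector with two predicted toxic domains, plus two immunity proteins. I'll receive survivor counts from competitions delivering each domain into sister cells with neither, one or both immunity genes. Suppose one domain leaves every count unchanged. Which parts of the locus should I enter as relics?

I can't enter any yet. A working Aeromonas domain can spare sisters lacking its immunity gene. I'll confirm secretion and express the domain in E. coli, in the periplasm if it targets the wall.

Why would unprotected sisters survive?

The cause is unknown. Their peptidoglycan might differ, or they might just receive less toxin.

If E. coli is harmed, I'll map immunity there, using stronger induction and an attacker cleared of other antibacterial effectors that would conceal killing. Otherwise I'll check expression. Anything unresolved stays out of the decay analysis.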